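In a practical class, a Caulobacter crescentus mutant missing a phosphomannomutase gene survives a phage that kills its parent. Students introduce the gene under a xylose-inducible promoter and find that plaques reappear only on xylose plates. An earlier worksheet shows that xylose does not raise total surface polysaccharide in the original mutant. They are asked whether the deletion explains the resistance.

**1. Most people would first compare induced and uninduced plates. Why is that insufficient?**
Xylose might reverse the defect itself, even without a recognized metabolic bypass.

**2. Does the worksheet exclude this?**
It does not, because receptor levels too low to measure may still support plaques.

**3. Which plate decides the matter?**
The deciding plate holds the empty-vector mutant with xylose. Titer it beside the parent and complemented strain, including xylose-free plates for all three. Only sensitivity beyond that control counts for the gene. If the two mutant strains match, retest with a non-sugar inducer.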